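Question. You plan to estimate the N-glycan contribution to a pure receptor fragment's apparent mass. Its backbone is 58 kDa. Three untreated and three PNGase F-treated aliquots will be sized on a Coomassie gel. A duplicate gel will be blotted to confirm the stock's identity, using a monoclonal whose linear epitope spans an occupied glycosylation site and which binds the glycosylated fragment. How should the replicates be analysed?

Model answer. One selective probe is being applied to two forms of a target, and may see only one. A membrane dye can similarly outline a cell while missing much of its thinnest protrusions. Here PNGase F could blank the digested lanes on the blot, probably by converting the epitope's asparagine to aspartate.

That would mislead only if a conclusion rested on those lanes. Identity comes from the untreated aliquots of the same stock, and mass comes from Coomassie, which needs no epitope.

The ordinary analysis therefore stands. Plot log marker mass against migration, interpolate each stained receptor band, and subtract digested from untreated mass for each pair. Report the mean difference and its standard deviation as the apparent N-glycan contribution.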